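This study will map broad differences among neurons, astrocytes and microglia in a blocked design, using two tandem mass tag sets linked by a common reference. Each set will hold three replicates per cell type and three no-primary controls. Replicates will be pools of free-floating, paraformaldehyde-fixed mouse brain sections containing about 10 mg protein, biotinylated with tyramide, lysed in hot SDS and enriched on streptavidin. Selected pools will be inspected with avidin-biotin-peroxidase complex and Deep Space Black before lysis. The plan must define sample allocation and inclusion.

Stained pools will be retained, since they are expected to give profiles similar to unstained pools and automatic exclusion would reduce replication. Within each set, we will stain one pool from each of the four groups. All pools will receive identical lysis, equal capture inputs and individual randomized channels.

Given the sparse prior evidence, we will verify that each stained pool agrees with the unstained pools of its own group and set, within replicate scatter. Matching pools will enter the cell-type model as ordinary replicates, with set as a blocking factor.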